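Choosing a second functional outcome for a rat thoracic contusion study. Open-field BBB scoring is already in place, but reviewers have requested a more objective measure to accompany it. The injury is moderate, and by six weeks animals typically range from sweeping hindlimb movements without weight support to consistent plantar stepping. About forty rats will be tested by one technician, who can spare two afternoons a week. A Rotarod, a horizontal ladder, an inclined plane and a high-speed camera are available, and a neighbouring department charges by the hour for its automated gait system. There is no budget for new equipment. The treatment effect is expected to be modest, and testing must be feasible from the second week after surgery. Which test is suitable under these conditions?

I would use the inclined plane. It is the only one of your options that gives a meaningful number for every animal, from those that only sweep to those that step. The ladder and automated gait analysis need weight-supported stepping, so many rats would be unscorable, especially early on, and the Rotarod would have a similar floor. Even well-trained rats may also refuse to grip the rod after injury, and scoring that as 0 s adds variance and dilutes a modest effect. Refusal rates may vary between labs, so if reviewers insist on it, pilot it first, decide beforehand how to define and analyse refusals, and record them separately from latency.

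For the inclined plane, use a grooved rubber surface, place the rat across the slope, and record the steepest angle it holds for five seconds. Raise the board in 5 degree steps, then 2.5 near the limit, and average three trials, keeping orientations consistent. Habituate and take a baseline before surgery, then test weekly, blind to treatment and after bladder expression. At about five minutes per rat, twenty fit into each afternoon. Record body weight too, since it affects the angle.

The weakness is sensitivity: forelimbs and trunk contribute, so a modest effect could be missed. Keep BBB as the primary outcome and analyse the whole time course.

If reviewers want something specific to the hindlimbs, film side views at baseline and six weeks with the high-speed camera and measure joint excursion and iliac crest height, which works without stepping but takes longer to analyse. The ladder becomes the better choice only if nearly all rats reach consistent plantar stepping.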